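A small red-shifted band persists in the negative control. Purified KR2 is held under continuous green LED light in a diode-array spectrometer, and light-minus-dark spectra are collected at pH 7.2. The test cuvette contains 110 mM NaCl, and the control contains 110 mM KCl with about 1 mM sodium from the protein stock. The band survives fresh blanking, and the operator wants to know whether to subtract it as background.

The control contains enough potassium to act as a substrate. KR2 pumps it weakly at around 100 mM, so some O intermediate can form under steady light, just as after a flash. Subtracting the band may remove real activity, and 1 mM sodium is unlikely to explain it at this pH.

1. Prepare a cuvette with the non-transported cation N-methyl-D-glucamine (NMG) replacing potassium. Match residual sodium, ionic strength, pH, protein concentration and illumination.
2. Use this as the baseline, and provisionally assign the additional signal in KCl to potassium.
3. Exchange NMG for potassium stepwise at fixed sodium and see whether the band grows. Do not skip this check, since other laboratories report mixed results and a nonspecific salt effect remains possible.
4. Confirm any transport claim by voltage clamp, changing the intracellular cation.

Do not label a cuvette without O as proton pumping. Raising the pH to 9 can restore O at low sodium with little change in current kinetics, so band height is an unreliable gauge of transport.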